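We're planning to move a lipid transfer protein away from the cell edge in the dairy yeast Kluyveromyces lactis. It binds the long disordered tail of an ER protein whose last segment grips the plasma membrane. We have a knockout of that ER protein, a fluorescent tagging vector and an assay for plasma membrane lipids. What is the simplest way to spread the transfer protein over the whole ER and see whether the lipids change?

**Best answer:** Most people would delete the last segment and go straight to the lipid assay. But a tether cut this way can mislocalize and look aggregated, so a lipid change could just mean lost working protein. Findings vary between labs, so image several transformants beside the full-length version, with an ER marker. If the signal is clumped, faint or misplaced, first try another tag or cut point, or graft the binding region onto another ER protein, and reimage these untested designs. Run the assay once a construct is intact, evenly distributed through the ER and recruiting your transfer protein.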